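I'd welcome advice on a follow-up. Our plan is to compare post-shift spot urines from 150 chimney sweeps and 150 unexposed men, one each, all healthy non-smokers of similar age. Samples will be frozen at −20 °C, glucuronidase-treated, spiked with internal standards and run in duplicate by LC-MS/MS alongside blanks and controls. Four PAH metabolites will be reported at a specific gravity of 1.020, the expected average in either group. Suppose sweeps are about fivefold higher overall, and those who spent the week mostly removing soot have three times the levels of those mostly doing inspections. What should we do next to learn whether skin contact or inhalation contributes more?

Following the PAHs from soot to final number, the first thing I would consider is urine dilution. Sweeps might finish work dehydrated, but your groups have the same expected specific gravity. Even a group mean of 1.024 against 1.020 would shift the correction by only about 20%, so the choice of method is very unlikely to explain a fivefold or threefold contrast.

Next, some absorbed PAH leaves in bile, and some reaches urine as sulfates, which a pure glucuronidase leaves behind. Internal standards added after hydrolysis correct for later losses but not for that one. Still, the conjugate mix would have to differ drastically between groups to matter, and there is no reason to expect that. The contrasts should stand.

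Timing matters more for your follow-up. Inhaled PAHs generally reach the blood quickly, whereas skin holds a reservoir that keeps releasing them after work. A post-shift sample alone could therefore understate the skin's share. Soot removal also dirties both air and skin, so the task difference cannot separate the routes.

I would next run a randomised crossover in roughly 20 sweeps doing comparable soot removal under four conditions: usual practice, added respiratory protection, added skin protection (clean coveralls, gloves and hood), and both. Keep any required protection throughout, separate the test shifts by several soot-free days, and avoid grilled and smoked food. Collect a pre-shift sample and all urine for 24 to 48 hours in timed portions. Measure gaseous and particulate PAHs in the breathing zone, and take hand and neck wipes to confirm what each barrier blocked. Standardise handwashing too, since gloves also reduce swallowed soot. Then compare the total excreted above baseline for each metabolite. Allowing for barrier efficiency, the protection that removes more identifies the larger route, which may differ between pyrene and the more volatile PAHs.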